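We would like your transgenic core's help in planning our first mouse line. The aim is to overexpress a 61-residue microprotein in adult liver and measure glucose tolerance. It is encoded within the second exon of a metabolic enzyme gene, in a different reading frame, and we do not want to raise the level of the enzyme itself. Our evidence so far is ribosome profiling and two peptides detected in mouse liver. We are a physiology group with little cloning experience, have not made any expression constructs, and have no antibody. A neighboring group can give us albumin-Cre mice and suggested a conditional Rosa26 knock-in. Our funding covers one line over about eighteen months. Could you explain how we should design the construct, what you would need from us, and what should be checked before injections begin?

A conditional Rosa26 knock-in is suitable, but we would test expression before committing your one line.

We suggest a CAG promoter, a loxP-flanked stop cassette, and the microprotein ORF, with a strong Kozak sequence, ATG start and polyadenylation signal. Ribosomes can scan past an internal ORF's start when it is cloned alone, so also make a version with the transcript's native sequence upstream of it, mutating the upstream ATGs, including the enzyme's. Omitting the downstream enzyme sequence avoids overexpressing it, and synonymous recoding can remove start codons in its frame. Cloning can be outsourced.

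Please send the ORF sequence, transcript ID, peptide and profiling evidence, animal approval and the Cre strain's background, since C57BL/6J and 6N differ in glucose tolerance.

Before injections, we would:

- Compare protein and mRNA from both designs, since the upstream sequence may not help your gene. Use DNA transfection of liver cells, as transfected mRNA or cell-free translation can shrink or reverse the difference.
- Compare untagged and N- and C-terminally HA-tagged versions in liver cells. Tags can disrupt small proteins, so we favor untagged for the mouse, detected by targeted mass spectrometry of your peptides.
- Confirm Cre-dependent expression and unchanged enzyme levels.
- Sequence the entire donor.
- Pilot the better design in adults using AAV8 with the liver-specific TBG promoter, at about 1 × 10¹¹ genome copies per mouse against a control vector, testing glucose tolerance and liver microprotein levels after three to four weeks. This might answer your question by itself.

Albumin-Cre becomes active around birth, so for adult onset, give the knock-in mice AAV8-TBG-Cre, with littermates receiving empty virus. This also saves a cross. Allow three to four months for validation and nine to twelve to reach your first cohorts.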